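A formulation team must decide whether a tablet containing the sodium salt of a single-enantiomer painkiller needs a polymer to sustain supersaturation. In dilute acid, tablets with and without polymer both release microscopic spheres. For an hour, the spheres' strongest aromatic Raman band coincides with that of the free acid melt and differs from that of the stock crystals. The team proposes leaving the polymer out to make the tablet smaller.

Test both formulations directly for crystalline order before deciding about the polymer.

Question 1: How should that be done?

Answer: Examine wet samples from the tablet face, suspension and deposit at intervals, recording pH. Use polarized microscopy, diffraction or second harmonic imaging. For the last, verify a narrow signal at half the laser wavelength, rotate the polarization, and use Raman maps to distinguish residual salt. Also compare complete spectra, including the C–H region, with salt, crystal and melt references.

Question 2: Why can't the existing data settle the decision?

Answer: They argue against the stock crystal form alone. A different polymorph may share the melt's band and preserve the spheres. The polymer-free formulation could thus be crystallizing and losing supersaturation while appearing unchanged.

Question 3: What would support omitting the polymer?

Answer: Repeated polymer-free runs should show fully melt-like spectra and no order in the separated drug at every location throughout the relevant period, with dissolved concentration maintained. Any suspected polymorph needs confirmation by powder diffraction, allowing for changes caused by drying.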